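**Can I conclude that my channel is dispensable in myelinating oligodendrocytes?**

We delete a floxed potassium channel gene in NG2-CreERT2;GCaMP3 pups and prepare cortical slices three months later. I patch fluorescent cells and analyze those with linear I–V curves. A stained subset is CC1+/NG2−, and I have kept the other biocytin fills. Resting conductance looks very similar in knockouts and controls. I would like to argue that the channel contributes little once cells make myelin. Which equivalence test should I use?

**Best answer**

No test will support that claim until you establish that you recorded myelinating cells. In these mice, GCaMP3 becomes faint as maturation proceeds. The visible linear, CC1+/NG2− population is most likely differentiating and negative for myelin basic protein (MBP), even three months after induction. A large defect confined to myelinating cells could therefore leave your two samples looking identical.

I would proceed in this order.

1. Stain the saved fills from both genotypes for MBP, CC1 and NG2, using separate cells where necessary. Use 1% Triton and four nights of primary antibody, and require stained myelin at matching depth before scoring anything negative.
2. Trace processes in optical sections about 0.3 µm apart. Surrounding myelin can appear attached in a projection.
3. Score a cell as myelinating only if its fill continues into MBP+ sheaths. Linear CC1+/NG2− cells with ramified, MBP-negative arbors are premyelinating. Rectifying NG2+/CC1− cells with sodium currents are precursors.
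4. Report unresolved linear cells as "differentiating (putatively premyelinating)," and explain that you chose them by live fluorescence.
5. Apply anti-GFP to fixed sections of each genotype. The fading rests on qualitative observations in this one system, so check whether amplification reveals a myelinating population you missed.
6. Test equivalence within the stage you actually sampled. Choose a biologically justified margin and estimate the genotype difference with mouse as a random effect. Equivalence at the 5% level requires the whole 90% confidence interval to fall inside that margin on both sides of zero.

You will probably end up with a conclusion about differentiating oligodendrocytes. To answer your original question, make new recordings with a reporter verified to remain bright in mature cells, and confirm both their sheaths and the deletion.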